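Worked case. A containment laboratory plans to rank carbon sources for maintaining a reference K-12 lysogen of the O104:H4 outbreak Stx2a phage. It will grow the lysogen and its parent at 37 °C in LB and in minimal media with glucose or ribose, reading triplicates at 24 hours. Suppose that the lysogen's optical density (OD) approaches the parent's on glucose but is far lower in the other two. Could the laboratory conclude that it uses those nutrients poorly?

The inference rests on a single net figure for cells that contain a latent killer. Any condition may change either how many cells form or how many are destroyed, and the same figure can result. Here, changing the medium may change prophage activity as well as nutrition, so the laboratory could blame catabolism for cells that grew well and then lysed.

In LB that danger is real. The lysogen can track its parent through exponential growth and then fall to around 10-30% of the parent's final OD, apparently because the prophage induces unprompted near stationary phase. The phage's identity matters, since uninduced lysogens of 933W, also an Stx2a phage, can yield no detectable particles. A separate metabolic cost can also exist, so the LB explanation does not settle the ribose result.

The conclusion must wait for full 24-hour curves and, in all three media, qPCR of the phage-to-chromosome ratio in the final whole culture against the exponential starter. A decline accompanied by a large copy increase supports induction. Minimal-medium defects that fail to follow the copy increases support a metabolic cost.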